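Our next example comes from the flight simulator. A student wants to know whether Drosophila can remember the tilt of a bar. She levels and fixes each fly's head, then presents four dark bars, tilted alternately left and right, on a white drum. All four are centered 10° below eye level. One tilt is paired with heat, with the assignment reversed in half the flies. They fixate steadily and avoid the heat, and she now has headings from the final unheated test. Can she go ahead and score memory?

You may remember that low patterns can cause trouble in this assay. That happens on a black background, where flies can distinguish patterns at or below eye level, avoid the heat, and still show next to no memory. There you would center the patterns 10° to 20° above the eye's equator.

But her drum is white, and those angles do not carry over. On white, flies tend to fixate best about 10° to 20° below eye level, and there is no firm evidence that elevation changes memory. White has its own difficulty when high and low bars straddle eye level, since attraction to the lower bar can swamp training. Her bars all share one height, so that does not arise either.

She should therefore keep her layout and analyze as usual. For each fly, she takes the test time spent in safe quadrants, subtracts the time in previously punished quadrants, and divides by the total. She then asks whether the group scores reliably above zero. With the punished tilt counterbalanced, that would be evidence of memory.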